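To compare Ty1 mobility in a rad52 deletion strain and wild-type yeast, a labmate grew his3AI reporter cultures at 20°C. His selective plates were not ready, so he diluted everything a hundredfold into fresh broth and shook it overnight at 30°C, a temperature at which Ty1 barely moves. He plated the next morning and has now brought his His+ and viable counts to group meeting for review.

Plate straight from the 20°C cultures, with no overnight growth. Warmth suppresses new events, but the existing His+ fraction falls as cells double. His strains may have doubled unequally or lost His+ cells at different rates, either of which could mimic altered mobility.

He should pour plates first, restart at 5,000 cells/mL, and harvest each strain while exponential, after about eleven doublings. Waiting until saturation also lowers apparent rates. No universal factor will rescue his counts, although plating before and after regrowth would reveal each strain's loss.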